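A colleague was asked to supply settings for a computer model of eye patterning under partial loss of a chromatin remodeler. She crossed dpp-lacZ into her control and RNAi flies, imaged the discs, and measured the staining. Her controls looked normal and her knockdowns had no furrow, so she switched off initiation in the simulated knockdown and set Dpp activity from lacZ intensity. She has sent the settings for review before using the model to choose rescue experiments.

These settings may describe the combined effect of RNAi and the reporter chromosome. Even with normal controls, dpp-lacZ can convert sluggish progression into apparent initiation failure, so the model could recommend rescuing the wrong process. She should raise control and RNAi siblings with and without the reporter at one temperature, then compare furrow frequency and Elav-positive area divided by eye field area. If the reporter alters the RNAi effect, its carriers should be excluded from fitting. Reporter-free discs should supply both settings, with phospho-Mad giving Dpp activity and initiation left on if posterior medial photoreceptors appear.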